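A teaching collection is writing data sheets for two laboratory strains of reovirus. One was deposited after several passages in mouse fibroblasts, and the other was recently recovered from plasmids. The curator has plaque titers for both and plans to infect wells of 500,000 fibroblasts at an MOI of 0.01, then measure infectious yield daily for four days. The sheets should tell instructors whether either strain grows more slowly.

A plaque titer counts only units that can multiply unaided. Suppose each is accompanied by r defective particles, which compete with intact virus when they share a cell. Passage can increase r without the titer revealing it.

At multiplicity m, cells receive an average of r × m defective particles. If these land independently, the Poisson probability of receiving none is exp(−r × m). The share of initially infected cells that also receive one is therefore:

f = 1 − exp(−r × m)

Taking r = 20 purely for illustration, f is about 2% at 0.001, 18% at 0.01 and 86% at 0.1. Thus the planned dose could handicap one stock appreciably, and interferon induction could add to the effect. Dilution shrinks this initial handicap, while an inherent growth difference should survive it. The procedure follows from that contrast.

1. Test both strains at all three multiplicities in one cell batch, with at least three wells per condition. Declare 0.001 the primary comparison.
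2. Multiply m by the cell count, giving 500, 5,000 and 50,000 plaque-forming units here.
3. Verify infection in all lowest-dose wells. Otherwise, increase that input about threefold for both strains.
4. Model log titers with a strain-by-dose interaction, allowing for any resampling of wells. Superimpose each strain's curves, looking for peaks that fall as input rises.
5. Read a deficit restricted to higher inputs as probable stock interference. A consistent gap before the plateau supports a strain difference, and one restricted to 0.001 may reflect real differences in spread.
6. For a suspect stock, measure defective genomes or compare genome-to-infectivity ratios. Repeat the outer doses with an independent preparation, where a stock artifact should vanish.

This model covers only the first round of infection, and direct support for the chosen doses is slight. Because r is unknown, the series itself must justify 0.001. Single-cycle work requires high m and must rely on direct stock checks.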